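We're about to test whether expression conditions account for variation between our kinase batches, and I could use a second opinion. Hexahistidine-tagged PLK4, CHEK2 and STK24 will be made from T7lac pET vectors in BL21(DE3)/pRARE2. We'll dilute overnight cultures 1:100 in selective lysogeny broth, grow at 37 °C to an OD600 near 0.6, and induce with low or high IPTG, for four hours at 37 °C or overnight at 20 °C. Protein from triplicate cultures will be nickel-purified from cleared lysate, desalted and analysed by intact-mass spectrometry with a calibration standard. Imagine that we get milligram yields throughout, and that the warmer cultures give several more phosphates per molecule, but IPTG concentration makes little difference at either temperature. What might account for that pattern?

Let's start with who adds the phosphates. We have no co-expressed phosphatase, and these kinases can autophosphorylate inside E. coli, so the count reflects their activity and access to sites during expression.

Could protein leaked before induction blur our comparison? It would need to be a substantial share of the harvest. But T7lac represses basal expression, and most biomass accumulates after OD600 0.6. With milligram yields, we'd roughly expect a few percent at most, and that shared starting pool couldn't create the temperature difference.

We also see only soluble protein. Greater aggregation at 37 °C could enrich highly phosphorylated forms, but shifting the average by several phosphates would take strong selection. Good yields throughout make that a less likely main cause.

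Our likeliest explanation is faster autophosphorylation in warmer cells, perhaps helped by greater exposure of sites in flexible or still-folding protein, outweighing the longer time at 20 °C. IPTG mainly controls how much kinase we make. Both doses may already induce nearly fully, and intramolecular phosphorylation wouldn't depend on concentration anyway. We should standardise temperature and harvest time together, since this design couples them, and co-express lambda phosphatase if we want uniformly low phosphorylation.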